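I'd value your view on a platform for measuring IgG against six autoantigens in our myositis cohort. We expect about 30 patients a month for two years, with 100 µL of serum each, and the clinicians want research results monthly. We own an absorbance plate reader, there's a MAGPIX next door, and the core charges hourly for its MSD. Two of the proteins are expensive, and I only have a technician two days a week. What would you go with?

I'd use the MAGPIX with an in-house six-plex. Thirty patients in duplicate, plus standards and controls, fit on one plate a month, which is about a day of your technician's time. It needs under 10 µL of serum and is economical with your expensive proteins.

Start at about 5 µg of protein per million magnetic beads, titrating lower for the costly two. At 1,500 beads per region per well, five to six million per antigen should cover the study and development. Try serum at 1:100 and 1:400, with PE anti-human IgG at 2 to 4 µg/mL. Buy one lot of each protein, couple roughly every six months, and track stability with frozen control aliquots.

Freeze the beads straight after coupling at −80°C, in single-use aliquots in ordinary storage buffer, since weeks at 4°C can push signals up or down for less stable proteins. Check that each autoantigen tolerates this by comparing frozen and refrigerated beads after 24 hours.

Allow two or three months for validation, using known positives for each antigen and 50 to 100 healthy and disease controls. Start finding those positives now, ideally confirmed by immunoprecipitation, because rare specificities are often the bottleneck. Coupling can mask epitopes, so move any antigen that misses known positives to a separate ELISA.

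Commercial ELISAs are better if kits cover your antigens and results must start immediately, though six plates a month means more labour and recurring cost. I'd choose MSD only if the beads lack sensitivity or range. Its reads take minutes, so the plates and custom spotting would matter more than the hourly fee.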